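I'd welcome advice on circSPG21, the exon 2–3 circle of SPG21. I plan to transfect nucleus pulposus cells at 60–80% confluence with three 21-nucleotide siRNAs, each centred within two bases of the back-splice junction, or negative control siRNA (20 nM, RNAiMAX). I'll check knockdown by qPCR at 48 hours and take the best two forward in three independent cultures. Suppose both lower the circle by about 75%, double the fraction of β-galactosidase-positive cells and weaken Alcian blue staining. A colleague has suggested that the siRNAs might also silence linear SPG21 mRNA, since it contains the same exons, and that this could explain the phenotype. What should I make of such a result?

Your colleague's idea depends on where the guide strand goes once loaded into Argonaute. On the circle, it pairs fully across the junction and directs cleavage. On linear SPG21, the two halves of that site are separated, leaving only about 8–13 contiguous matching bases, generally too few for efficient cleavage. Seed pairing could still cause repression, but this is usually weak in coding sequence. Explaining doubled senescence would probably require substantial host protein loss, which is unlikely unless the neighbouring linear exons happen to recreate the junction sequence.

The guide could also bind unrelated transcripts. Your siRNAs overlap heavily, so their agreement is less independent than usual. Still, shifting the sequence changes the seed, making identical off-target effects on both readouts the less likely explanation.

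From there, the remaining RNA passes through reverse transcription into qPCR. Random priming retains the non-polyadenylated circle, and divergent primers keep linear message out of the 75% figure.

I would read the result as good evidence that circSPG21 restrains senescence and helps maintain proteoglycan matrix in these cells. Confirm that linear SPG21 is unchanged using primers outside exons 2–3, as I expect it will be. Rescue with an siRNA-resistant circle would strengthen the attribution further.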